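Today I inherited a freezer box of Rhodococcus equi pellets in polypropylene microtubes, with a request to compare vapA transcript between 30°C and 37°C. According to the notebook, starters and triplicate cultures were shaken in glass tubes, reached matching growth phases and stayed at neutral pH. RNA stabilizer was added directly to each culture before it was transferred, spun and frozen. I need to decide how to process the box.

Rejecting these pellets because of their microtubes would waste a valid baseline. Plastic can raise vapA at 30°C when cells grow in it, but these grew in glass and were stabilized before transfer. The storage tubes had no opportunity to induce anything.

I will extract RNA and run RT-qPCR normally. For each gene, I will raise its measured amplification factor to the power of the mean 30°C Cq minus the sample Cq. Dividing the vapA value by the geometric mean of my stable reference genes' values gives the requested comparison.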